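To test whether the inhibitor IPA-3 kills leukaemia cells through its target kinase, researchers compare it with an inactive relative, PIR3.5. In some lines that relative kills more cells than the inhibitor, for unknown reasons, so subtracting it as background gives a misleading answer.

Infection researchers have similar trouble with the solvent mixture of DMSO and polyethylene glycol. It can lessen infection and inflammation in mice, reducing the apparent benefit of a drug dissolved in it. In each case the supposed blank affects the readout.

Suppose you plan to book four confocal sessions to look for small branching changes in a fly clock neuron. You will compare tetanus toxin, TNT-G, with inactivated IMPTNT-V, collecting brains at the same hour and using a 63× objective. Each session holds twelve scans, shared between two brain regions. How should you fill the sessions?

Any schedule for these two genotypes treats an expressed protein as a blank. Like the compound or the solvents, it could contribute to the outcome, and a small toxin effect would then be understated or lost. A mild shift seems more likely than anything resembling PIR3.5's reversal, but its size in your neuron must be measured.

On limited evidence, IMPTNT-V can change branching slightly and may retain activity. We advise dropping one region and including reporter-only flies with the same driver and background. Scan four brains of each genotype in every session. Then compare each toxin line with reporter-only flies, and with the other, reporting confidence intervals.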